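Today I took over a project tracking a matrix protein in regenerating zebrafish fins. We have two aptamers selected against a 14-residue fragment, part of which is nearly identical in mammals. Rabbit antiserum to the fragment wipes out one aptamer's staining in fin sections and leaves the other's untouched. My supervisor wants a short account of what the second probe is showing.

Writing "it binds something else" would claim more than these slides show. The fragment is long enough for two epitopes, and the rabbit may have responded poorly to the part resembling its own protein. Aptamer selection has no such bias.

I need to see whether peptide already held by these antibodies can still catch the probe. I'll put the antibodies on protein A beads and incubate for an hour with or without 3 µM peptide. Washing three times matters, because only antibody-bound peptide should remain. Each aptamer then gets its own hour at 1 µM, followed by three washes, elution in 0.15 M NaOH and neutralisation with equimolar HCl. Replicate real-time PCR will give the ratio of copies with peptide to copies without. A high ratio for the unblocked probe alone would favour separate sites.

For the fins, I'll premix 250 nM aptamer with 12.5 µM recombinant protein and apply them together. Specific staining should weaken while an unrelated aptamer's persists. I'll also blot a pull-down from fin homogenate. Until those agree, my account must leave specificity open, and even then a null mutant would be stronger evidence.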